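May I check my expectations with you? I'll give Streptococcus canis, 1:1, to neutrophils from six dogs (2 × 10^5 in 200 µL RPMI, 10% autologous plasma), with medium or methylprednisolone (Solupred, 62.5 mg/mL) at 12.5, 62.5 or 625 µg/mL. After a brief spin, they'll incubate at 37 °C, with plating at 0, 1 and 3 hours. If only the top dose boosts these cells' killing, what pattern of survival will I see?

Let's start with what differs between our wells besides the drug's action on neutrophils. The top dose is a 1:100 dilution of the stock, so it also brings 1% vehicle that the medium control lacks. Could the preparation kill streptococci directly? If it contains benzyl alcohol at a typical level of roughly 1%, we end up near 0.01%, well below the several tenths of a percent generally needed to inhibit growth. Any buffer is similarly diluted, and methylprednisolone itself is not expected to be appreciably antibacterial here. Direct killing is therefore unlikely, and a neutrophil-free well with the top dose would confirm that.

Next, we should remember that colony counts reflect growth minus killing. S. canis can multiply in RPMI with plasma, so better killing need not bring counts below the inoculum. That affects the height of our curves but preserves their order, because each dog's wells share the same plasma, inoculum and spin. Those shared effects should cancel well when we compare within dogs.

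So, if only the top dose boosts killing, we should see equal counts at time zero, followed by overlapping curves for medium, 12.5 and 62.5 µg/mL, with the 625 µg/mL curve below them. The gap may be modest at 1 hour and will probably be clearer at 3 hours. Expressed against each dog's medium control at the same time, survival will be about 100% at the two lower doses and below 100% at the top dose, even if all the counts rise from time zero.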